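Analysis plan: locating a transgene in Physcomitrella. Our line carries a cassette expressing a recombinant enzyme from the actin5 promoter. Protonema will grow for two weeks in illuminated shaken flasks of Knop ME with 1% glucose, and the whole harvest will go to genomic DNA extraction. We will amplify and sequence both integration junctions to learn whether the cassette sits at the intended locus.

The medium would be a concern if this harvest had to supply protein. In at least one actin5 line, these growth conditions leave far less recombinant product detectable in tissue extracts than sugar-free culture does. Here all the tissue becomes DNA, and a lower protein reading cannot alter the sequence across a junction. Standard junction analysis therefore applies.

1. Collect the protonema by filtration, blot it dry and freeze it. Prepare the untransformed parent in the same way as a negative control.
2. Grind the frozen tissue and extract genomic DNA with the usual CTAB procedure. Amplify a native single-copy gene from each extract, so that a missing junction band cannot be blamed on unusable DNA.
3. For each end of the cassette, pair an outward-facing cassette primer with a genomic primer lying beyond the homology arm. A primer within the arm could also amplify construct that had landed elsewhere.
4. Run both reactions on the line, the parent and a water blank. Add a reaction spanning the unmodified locus, which should give the parental band only in the parent.
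5. Check product sizes on a gel, purify the junction amplicons, and sequence them from both directions, using internal primers where needed.
6. Trim poor-quality bases and align the reads to the predicted targeted locus. Require continuous coverage from flanking genome through the arm and into the cassette. Resolve any mismatch with an independent amplification.
7. Call the integration targeted if both junctions match and the controls behave as expected. Report location only, since junction reads do not count copies.

No comparison of media is needed to interpret any of these steps. We will grow the tissue with 1% glucose as planned and extract DNA on day 14.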